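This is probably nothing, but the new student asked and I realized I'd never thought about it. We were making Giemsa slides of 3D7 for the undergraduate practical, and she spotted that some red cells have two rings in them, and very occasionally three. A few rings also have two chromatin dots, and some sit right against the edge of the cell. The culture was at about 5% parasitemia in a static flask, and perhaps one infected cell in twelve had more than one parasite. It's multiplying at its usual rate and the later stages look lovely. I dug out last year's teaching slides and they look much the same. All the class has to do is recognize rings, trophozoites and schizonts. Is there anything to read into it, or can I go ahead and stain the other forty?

There's nothing to read into it, so go ahead and stain the other forty. Multiply infected cells, rings with two chromatin dots and rings pressed against the edge of the cell (accolé or appliqué forms) are all classic features of Plasmodium falciparum. With normal growth, healthy later stages and last year's slides looking the same, you have an ordinary 3D7 culture.

One infected cell in twelve is unremarkable at 5% parasitemia in a static flask. The red cells settle, so each bursting schizont releases its merozoites onto the same few neighbors, and some get invaded more than once. Gentle shaking reduces this, but there's no reason to change anything for a practical. The double dot is generally taken to be a single nucleus with its chromatin in two lobes, so it doesn't mean the ring is dividing.

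It's worth putting a line in the handout, because someone will probably call a cell with three rings a schizont. Rings each have their own thin loop of blue cytoplasm and no obvious pigment, whereas a schizont has several nuclei in one body, with a clump of dark pigment. You can also tell your student that she has spotted three of the clues diagnostic microscopists use to recognize falciparum.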